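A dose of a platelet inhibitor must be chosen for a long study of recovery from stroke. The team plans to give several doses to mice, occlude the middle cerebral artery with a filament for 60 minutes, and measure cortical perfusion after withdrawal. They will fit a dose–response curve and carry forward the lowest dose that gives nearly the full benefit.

Let C be control reflow as a percentage of baseline, and let f(d) be the fraction of the remaining deficit relieved by dose d. In a simple description, observed reflow is R(d) = C + (100 − C) × f(d).

The height of the whole curve thus scales with 100 − C. Because a bare filament takes most of its obstruction away with it, C can be around 85. A dose relieving half the deficit then adds under ten points, and scatter may obscure the plateau. If C were around 35, relieving half would add about thirty.

Dose selection therefore begins with lowering C through a process involving platelets. Collagen activates them, so apply it to the filament. Blunt the nylon with heat, disinfect it, dip it repeatedly in 1 mg/ml fibrillar collagen, and air-dry. The target is about 5 µg per filament, or a dry gain of 200 µg across forty. Use the same procedure for every dose group.

These values of C rest on limited evidence. Measure your own with vehicle, using coated and bare tips of equal diameter, before collecting the curve.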